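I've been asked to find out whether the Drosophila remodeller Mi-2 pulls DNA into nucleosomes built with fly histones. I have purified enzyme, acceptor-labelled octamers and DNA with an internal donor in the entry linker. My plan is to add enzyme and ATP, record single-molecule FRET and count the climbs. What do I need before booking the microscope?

I need to know what climbs without fuel. Human CHD4 on Widom 601 nucleosomes gives about half its rise with no ATP, and resets just as often, so neither feature proves ATP-driven movement. An internal entry dye also reduces its sliding. That isn't established for Mi-2, and labs' results differ, so I'll check my particles against undyed ones in a native-gel sliding assay, using one stain. Whatever the gel shows, I'll also record Mi-2 alone and with non-hydrolysable AMP-PNP, and credit hydrolysis only with the rise beyond both.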